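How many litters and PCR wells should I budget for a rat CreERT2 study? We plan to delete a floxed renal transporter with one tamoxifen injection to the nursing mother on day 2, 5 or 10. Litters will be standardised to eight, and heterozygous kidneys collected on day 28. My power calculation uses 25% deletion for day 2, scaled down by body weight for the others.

Two of your three effect sizes are extrapolated from size alone. Growing animals also change in how they take up and respond to a drug, so such estimates can be far out, and the replicate numbers inherit the error.

In mice dosed through milk, measured kidney Pkd1 deletion goes from approximately 30% at day 2 to 8% a few days later and 1 to 2% in the second week. This is unexplained, and for your rat gene it is only grounds for suspicion. If it applies, though, your oldest group will be badly underpowered.

Fund a pilot before fixing the numbers. Measure the transporter locus at all three induction days, in several litters each, with uninduced controls. A Rosa26 reporter may not track it. Include a calibrated recombined-junction assay throughout, since comparing copies within and beyond the floxed region misses any excised DNA that survives as circles. For day 10, budget as though deletion were 1% or lower, with about 100 ng per droplet PCR well and enough wells for 100 junction positives per animal. Then calculate litter numbers from the deletion and between-litter spread measured at each age.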